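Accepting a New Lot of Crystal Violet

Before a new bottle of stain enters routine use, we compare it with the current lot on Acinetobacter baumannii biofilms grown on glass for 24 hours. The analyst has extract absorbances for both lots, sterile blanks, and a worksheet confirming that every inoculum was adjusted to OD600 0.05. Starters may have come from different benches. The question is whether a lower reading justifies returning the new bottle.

A quick verdict could reject good dye when the coverslips simply carried less biofilm. Shaken starters yield much less than static ones, and an identical inoculum OD does not make them equivalent.

1. Grow fresh colonies in low-salt LB at 37°C for about 24 hours without shaking. This is the key step for a heavy test film.
2. Fix and record vessel, volume, age and agitation, because culture history carries into the assay.
3. Mix at harvest and dilute promptly to OD600 0.05. Do not add a shaken passage, which may forfeit the benefit.
4. Supply both lots with coverslips from each of at least three independent starters, so that culture differences affect them equally. Grow these upright in 3 mL for 24 hours at 37°C.
5. Dry, stain with 0.04% dye for 20 minutes, wash, extract with 33% acetic acid and read at 600 nm. Subtract each lot's own blank before comparing, since backgrounds can differ.
6. When adopting a strain, run age-matched shaken starters alongside, because the size of the static advantage is not well established.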